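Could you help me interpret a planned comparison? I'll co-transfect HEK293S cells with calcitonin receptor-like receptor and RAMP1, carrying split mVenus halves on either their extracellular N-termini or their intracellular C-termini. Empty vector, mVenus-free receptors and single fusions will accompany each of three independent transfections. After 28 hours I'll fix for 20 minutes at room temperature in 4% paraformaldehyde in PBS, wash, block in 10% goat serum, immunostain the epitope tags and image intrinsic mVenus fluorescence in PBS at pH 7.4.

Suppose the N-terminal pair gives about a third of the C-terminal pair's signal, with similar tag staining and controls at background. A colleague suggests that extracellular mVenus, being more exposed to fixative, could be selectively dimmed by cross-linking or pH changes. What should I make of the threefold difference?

For fixation to explain the gap, it would have to remove about two-thirds of the extracellular fluorescence while sparing the intracellular fluorescence. Formaldehyde is small and crosses membranes quickly, so in a monolayer both sets of mVenus spend essentially the whole 20 minutes in fixative. The chromophore is also sheltered within the same barrel in both cases. Venus does dim in acid, but mild acid quenching is reversible, and you image washed cells at pH 7.4, well above its pKa of roughly 6. Any fixation loss should therefore be largely shared.

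Similar tag staining argues against unequal expression, and the background controls show that fluorescence requires both halves. What differs is where those halves meet. Their spacing and orientation change, and the N-terminal pair must fold in the secretory pathway instead of the cytosol. Either can alter fluorescent yield without changing how well the receptor and RAMP1 associate.

Take the threefold difference as real: both arrangements complement, and the C-terminal pair produces fluorescent mVenus more efficiently, making it your brighter reporter.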